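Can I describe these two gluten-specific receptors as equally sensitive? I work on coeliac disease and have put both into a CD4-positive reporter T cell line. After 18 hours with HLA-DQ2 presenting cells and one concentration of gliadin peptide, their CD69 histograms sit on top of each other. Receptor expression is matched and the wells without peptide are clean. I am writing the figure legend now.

Calling them equal could miss a sensitivity difference as large as roughly tenfold. CD69 levels off, giving a weaker receptor time to catch up by 18 hours. So far, you know that both respond.

Repeat with a peptide titration and stop at about 4 hours, including your anti-CD3 controls. At matching CD69 intensity, divide the weaker receptor's dose by the stronger one's. Four hours is not firmly established for every system, so check 2, 4, 6 and 20 hours and use a point where the better responder is above background and still increasing.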